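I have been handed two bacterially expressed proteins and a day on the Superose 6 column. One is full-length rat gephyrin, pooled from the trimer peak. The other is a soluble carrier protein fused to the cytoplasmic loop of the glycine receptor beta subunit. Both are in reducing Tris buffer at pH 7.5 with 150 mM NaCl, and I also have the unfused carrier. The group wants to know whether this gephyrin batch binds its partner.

I will mix the trimers with the loop fusion in their present buffer and compare that run with each protein alone.

Does the choice of gephyrin pool matter first? It would if the partner were collybistin. Even without its SH3 domain, collybistin does not stay with isolated trimers through a column, probably because assembly needs E-domain dimerization, which trimers suppress. For that job I would want the higher oligomers near 1.2 MDa, brain lipids, or ideally both. My partner, however, is the receptor loop, which binds ordinary trimers without lipid. The stocks I was given will do.

I will incubate the mixture for 30 minutes on ice, centrifuge it and inject the supernatant, keeping volumes and concentrations matched across runs. Gephyrin with unfused carrier will be my specificity control. A small partner may barely move the gephyrin peak, so I will put the fractions on a gel. If the fusion moves into the gephyrin fractions and the carrier does not, I will report that the batch binds.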